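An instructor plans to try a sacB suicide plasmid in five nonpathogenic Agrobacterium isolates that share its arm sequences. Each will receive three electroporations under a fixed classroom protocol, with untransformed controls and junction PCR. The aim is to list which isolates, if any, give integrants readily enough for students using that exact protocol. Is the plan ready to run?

Here a donor that must integrate or disappear is being moved into untried hosts. Its success varies between strains for unidentified reasons, and some give no crossovers however many colonies are examined. Someone who needed a deletion in such a strain should change to a replicating donor, grow without selection, and recover colonies that keep the internal markers but lose the backbone's colour.

The instructor, though, needs no particular strain to work. An isolate that yields no integrants is correctly left off the list, whatever the cause, and rescuing it with another donor would say nothing about its suitability for this class. The plan should run as written, with the suicide plasmid.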